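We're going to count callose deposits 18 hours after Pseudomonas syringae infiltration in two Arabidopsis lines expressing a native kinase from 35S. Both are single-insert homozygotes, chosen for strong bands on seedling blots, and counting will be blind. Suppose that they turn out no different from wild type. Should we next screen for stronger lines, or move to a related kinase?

Both options assume that the difference you selected for was still there during the test. Selection in one physiological state can't guarantee that in another, and if the difference has gone, a negative result says little.

Your seedling blots might overstate or understate the kinase in infiltrated leaves. There, 35S output can sink, persist or grow within a day, with unexplained disagreement between labs. Native induction can also wipe out a transcript advantage. You could abandon the right kinase without ever having tested an excess of it.

First verify overexpression at 18 hours, by freezing half of each leaf scored for callose. Include untreated and matched mock samples from both lines and wild type. Measure native plus transgenic kinase, as transcript and protein, against references known to withstand infection, and divide infected transgenic by infected wild-type levels. If the protein excess remains, trying another kinase is reasonable. If it has gone, screen for lines that keep it in infected leaves.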